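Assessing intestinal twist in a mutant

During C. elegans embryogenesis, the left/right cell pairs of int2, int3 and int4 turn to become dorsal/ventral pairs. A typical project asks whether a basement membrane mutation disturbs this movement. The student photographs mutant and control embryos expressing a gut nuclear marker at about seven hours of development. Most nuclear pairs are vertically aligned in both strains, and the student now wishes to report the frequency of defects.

Such images arise in two ways: the cells rotate and carry their nuclei along, or the nuclei settle dorsally and ventrally within cells that stay left and right. A nuclear marker cannot separate these outcomes, and can make an almost fully penetrant defect appear slight.

Score cell outlines instead. Label intestinal membranes in one colour and all membranes in another, and acquire confocal stacks at roughly 395–440 minutes. View each ring in cross-section. The ventral neurons define one midline, and the hypodermis separating the dorsal muscle quadrants defines the other.

An unrotated ring retains its two cell boundaries near these landmarks. In a rotated ring, both have advanced the same way, centring one cell dorsally and the other ventrally. Displacement of a single boundary is insufficient. A second ring containing three or four cells is classed separately as failed intercalation.

Determine direction by imaging about every eight minutes from before rotation. Normally the right cell passes dorsally, clockwise from the anterior. Include stage-matched wild type, some of which will be incomplete, and unc-40 controls, in which int3 and int4 should nearly always fail.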